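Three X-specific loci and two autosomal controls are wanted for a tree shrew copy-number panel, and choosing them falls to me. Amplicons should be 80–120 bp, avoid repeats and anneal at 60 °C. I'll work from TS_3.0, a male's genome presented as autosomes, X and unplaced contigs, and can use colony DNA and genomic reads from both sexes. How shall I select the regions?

Everything hangs on knowing how many copies a normal animal has. Yet this genome's contents list is shorter than what went into it, and whatever wasn't given its own name may be travelling under a borrowed one.

That puts Y sequence among my possible picks. The stretches to avoid in TS_3.0 include X at around 4.54–6.14 Mb and chromosome 26 up to 3.1 Mb, both covered only in males. A target there could make healthy females look deleted, and a control there would wreck normalisation.

I'll therefore select by local depth, without borrowing the human pseudoautosomal boundary. After scaling each animal to its autosomes, zeros kept, I'll calculate S = 1 − (female depth / male depth) per window. Targets should sit near −1 and controls near 0. Anything above 0.7 is candidate Y, for confirmation by male-specific PCR. Since Y can score lower, I'll also avoid intermediate windows, and test all five primer pairs on three animals of each sex.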